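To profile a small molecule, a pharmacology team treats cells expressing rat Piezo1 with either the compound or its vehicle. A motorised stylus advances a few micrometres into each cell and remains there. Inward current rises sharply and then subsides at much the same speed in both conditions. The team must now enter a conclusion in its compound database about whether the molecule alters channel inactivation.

Write the current as I(t) ∝ A(t) × p(t), where A is the fraction of channels not inactivated and p is their open probability under the present load. Reading decay as inactivation assumes that p stays constant.

Under a parked stylus, however, the cell yields and the load drops, probably pulling p down. Even if a drug held A near one, current could still vanish quickly. An unchanged decay therefore cannot clear this compound.

To isolate A, first steady the load. Record treated and vehicle cells under cell-attached pressure clamp, and find near-saturating suction from each group's pressure-response curve. Calculate peak over final current for 500 ms steps. Expect around five with intact inactivation and nearer two with a substantial defect.

Next, cancel p by using identical test pulses. Apply −60 mmHg, allow ten seconds of recovery, and repeat directly after 500 ms at −20 mmHg. The second peak divided by the first estimates A.

Enter "no effect under suction" only when both measures agree with vehicle. Evidence for this masking varies among groups, so verify it by comparing your own stylus and suction data.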